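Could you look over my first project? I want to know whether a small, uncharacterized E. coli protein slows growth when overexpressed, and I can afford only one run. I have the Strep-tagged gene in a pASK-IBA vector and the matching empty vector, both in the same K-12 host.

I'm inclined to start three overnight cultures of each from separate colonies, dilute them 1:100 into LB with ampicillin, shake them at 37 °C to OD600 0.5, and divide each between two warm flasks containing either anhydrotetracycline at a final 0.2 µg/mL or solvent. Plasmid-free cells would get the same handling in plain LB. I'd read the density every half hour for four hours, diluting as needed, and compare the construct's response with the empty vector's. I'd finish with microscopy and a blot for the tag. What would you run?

The main danger in an overexpression experiment is blaming the protein for something the inducer did. Anhydrotetracycline can inhibit growth at high doses, but 0.2 µg/mL is the usual working concentration for this vector in K-12, and pASK-IBA supplies its own repressor, so you are asking nothing unusual of the system. If your strain happens to be sensitive, the empty-vector and plasmid-free cultures will show it.

A toxic gene could also select for mutants overnight, leaving you with cells that no longer express it. I think that is unlikely, because this promoter is tightly repressed, and three separate colonies give you a good chance of spotting an odd culture. Ampicillin does get degraded, but plasmid-free cells should be too rare at induction to hide an early slowdown. Cultures at OD600 0.5 will soon leave exponential growth, which could mask a difference, but your dilutions take care of that when made into the same warm medium, with inducer or solvent as appropriate.

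Optical density can mislead if cells stop dividing yet keep elongating, a plausible response to a small protein, and your microscopy would catch that. The blot addresses the other ambiguity, since unchanged growth means little unless the protein was made. Small proteins can be hard to retain on a membrane, so normal growth with no band would be inconclusive. Slower growth might reflect the burden of expression rather than a specific activity, but you are asking whether overexpression slows growth, and the mechanism can wait.

I would run it as you describe. Compare induced and solvent growth rates within each split culture, using dilution-corrected densities, and ask whether the drop is consistently larger with your gene than with the empty vector.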